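A hasty reader of a fixed fly brain would conclude that its clock neurons have smooth endings. In life, those endings carry many fine protrusions, which vanish on fixation, probably because thin membrane structures are poorly stabilised. The larger branches survive and make the picture convincing.

Fixed cell nuclei can be equally deceptive. When moved abruptly into acid to make a DNA dye blink for imaging, they contract, for unknown reasons, and the DNA appears too densely packed. In both cases, preparation changes the geometry, and the finished specimen gives no warning.

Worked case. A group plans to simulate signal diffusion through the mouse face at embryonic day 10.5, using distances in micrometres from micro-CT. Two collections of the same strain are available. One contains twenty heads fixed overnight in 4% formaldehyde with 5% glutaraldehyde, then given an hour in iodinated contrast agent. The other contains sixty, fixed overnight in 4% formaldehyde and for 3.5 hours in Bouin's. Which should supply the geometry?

Like the neurons and nuclei, these heads are seen only after treatment, and averaging more specimens cannot remove a change that they all share. Facial distances correspond to spacings within the nucleus: if they contract, the simulated signal will reach tissue that it would miss in life. Unlike vanished protrusions, however, lost size can be estimated back.

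The amount has to be measured. Bouin's can shorten these heads by 26–27%, exceeding the 10–20% often allowed, so fresh centroid size, the overall spread of the landmarks, is roughly the fixed value divided by 0.735. Formaldehyde–glutaraldehyde mixtures lose about 2–8%, although a full-sized head can still distort when scanned in air.

Start with the smaller collection, whose protocol also tends to preserve shape best. Findings differ between laboratories, so put some new embryos through it, comparing size and shape when fresh, after fixation and after scanning.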